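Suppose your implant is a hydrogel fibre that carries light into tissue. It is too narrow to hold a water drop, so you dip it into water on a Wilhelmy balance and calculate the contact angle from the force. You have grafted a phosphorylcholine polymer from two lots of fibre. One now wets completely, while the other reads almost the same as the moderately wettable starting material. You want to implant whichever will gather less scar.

The unchanged lot may well be your better fibre. Whichever instrument measures it, perfect wetting can signal micrometres of brush, which can roughen a gel and make scarring far worse than on bare material. You want about ten repeat units, obtained by polymerizing to high conversion with monomer and free, sacrificial initiator at ten to one. Such chains barely affect wetting but can keep capsules from forming. Choose fibres that carry surface phosphorus and show no extra roughness by profilometry. We have only limited mouse evidence, so implant bare fibres for comparison.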